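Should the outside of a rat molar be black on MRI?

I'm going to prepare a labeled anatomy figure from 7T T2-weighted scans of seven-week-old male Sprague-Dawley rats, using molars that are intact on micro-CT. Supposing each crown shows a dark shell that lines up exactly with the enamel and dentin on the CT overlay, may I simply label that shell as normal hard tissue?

Best answer: You may. Enamel and dentin hold little water, so they normally appear dark on this sequence.

Darkness needs more care when it lies in the pulp around a carious exposure. There it coincides with densely packed inflammatory cells and can be mistaken for recovery. Your teeth are intact, however, and the shell you describe maps onto the mineralized layers, so that concern does not apply.

Trace the boundary between the two layers from your CT overlay, and label them as normal enamel and dentin.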